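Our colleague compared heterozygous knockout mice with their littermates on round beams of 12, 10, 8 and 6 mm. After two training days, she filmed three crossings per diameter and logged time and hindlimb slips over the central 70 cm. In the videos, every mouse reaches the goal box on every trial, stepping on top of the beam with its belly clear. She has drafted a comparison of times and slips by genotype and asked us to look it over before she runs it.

All the animals finished with their paws on top and their bellies off the beam, even at 6 mm. That makes her planned analysis the right one.

Beam times can mislead when some mice drag themselves along or clasp the sides, since a crawler may arrive about as soon as a walker. Trials then need sorting into walks, crawls and failures before the numbers can be read. How much crawling conceals varies between labs, so in any later cohort that crawls she should check crawled against walked times on the same beam. In this cohort, every time and slip count describes walking, and a separate analysis of style would add nothing.

She should go ahead, averaging the three trials for each mouse at each diameter and comparing genotypes with the mouse as the unit. A threshold of 0.05/4, or 0.0125, allows for the four diameters. The 6 mm beam belongs in the analysis because some deficits emerge only there. She can report any differences directly as differences in walking speed or footing.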